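A lizard carrying two kinds of blood parasite can give a beautifully clean sequence trace of only one. Primers designed for Hepatozoon copy its relative Schellackia more readily, and that product swamps the other. Nothing in the trace tells you that a second parasite was there.

I'd like you to set that beside genotyping by DNA melting. An unnoticed variant under a primer can make an individual with two alleles seem to have just one, probably because the mismatched chromosome copies less well. Both results look simpler than the sample because part of it is underrepresented. Now to your project.

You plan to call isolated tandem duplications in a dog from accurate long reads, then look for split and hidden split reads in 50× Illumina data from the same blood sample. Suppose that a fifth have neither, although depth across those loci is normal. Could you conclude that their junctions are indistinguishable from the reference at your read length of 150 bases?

You too would be trusting that anything different would have come through. Normal depth is your clean trace: other repeat copies and noisy reads can supply it while correct junction reads are nearly absent. You could thus credit repeats with far too many failures. The resemblance is only one of pattern, so changing primers isn't your remedy.

Missing support doesn't establish a matching junction. In humans, roughly three quarters of unsupported duplications have distinguishable ones, which probably sequence poorly. For dogs, treat that as a suspicion to test.

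Assemble each alternative allele with 2 kb flanks and at least three closely matching spanning reads, since consensus errors would imitate both novelty and poor sequencing. Work out what fraction of 150-base junction windows align better after you add the duplication to the reference. Then count real reads crossing without mismatches or indels. Call a junction uninformative when the fraction is below 0.3. Where it reaches 0.5 but reads fall far short of those at your supported duplications, report probable poor sequencing.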